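At 10 µM, the Notch inhibitor DAPT can trim the calcium entry that follows activation of the Piezo1 channel in endothelial cells. Nobody knows how. Any calcium-dependent response may shrink as a result, and Notch gets the credit. Whatever an inhibitor removes includes its effects on every process behind the readout.

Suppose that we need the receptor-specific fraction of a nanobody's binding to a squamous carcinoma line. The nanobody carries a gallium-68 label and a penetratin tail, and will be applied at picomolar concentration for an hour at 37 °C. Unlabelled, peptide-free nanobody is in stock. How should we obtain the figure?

Excess unlabelled nanobody would be our DAPT, the receptor our Notch, and nonspecific sticking the calcium entry that we presume untouched. In fact, peptide-free nanobody can reduce such a conjugate's binding to nominally receptor-negative cells, probably by competing for surface contacts made by the nanobody itself. Total minus blocked binding may then be too high, and is no safe lower bound.

Run the line and its receptor knockout, each with and without micromolar blocker, keeping everything else equal. Discount the knockout's drop. If, for illustration, binding falls from 30% to 15% of added activity on the parent and from 11% to 7% on the knockout, the estimate is 15 − 4 = 11 points, or 37% of bound activity instead of 50%. The correction is unvalidated, and with blocked values this unequal, you should titrate the blocker on both lines and report the fraction as approximate.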